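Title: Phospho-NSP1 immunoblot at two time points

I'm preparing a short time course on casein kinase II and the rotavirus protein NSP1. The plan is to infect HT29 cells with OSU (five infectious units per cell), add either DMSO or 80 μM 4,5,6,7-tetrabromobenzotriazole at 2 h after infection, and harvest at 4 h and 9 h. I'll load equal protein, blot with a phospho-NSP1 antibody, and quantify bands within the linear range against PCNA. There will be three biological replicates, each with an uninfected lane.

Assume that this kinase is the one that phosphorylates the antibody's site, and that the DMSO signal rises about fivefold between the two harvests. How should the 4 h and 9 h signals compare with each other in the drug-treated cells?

I start with timing. Little NSP1 exists at 2 h, so most will be made with the inhibitor present. Anything already phosphorylated can persist or turn over, but new protein should add little signal.

Could the drug instead stop NSP1 production? It has other kinase targets, but it arrives after entry, and I have no particular reason to expect the severalfold loss of viral protein needed to mimic kinase inhibition. A total NSP1 blot would confirm that. DMSO is matched, and PCNA should change little over these hours.

I also wonder whether inhibition will hold. The compound competes with ATP and binds serum albumin, so residual kinase activity could let the signal creep up as NSP1 accumulates. However, 80 μM is a substantial dose, particularly in the serum-free medium usual for rotavirus, so I expect limited leakage provided the drug stays on.

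I expect the drug-treated 4 h and 9 h bands to be weak and roughly similar, perhaps with a small rise, while the DMSO signal climbs fivefold. The gap between treatments should therefore be clearest at 9 h. If the 4 h band is near background, I would compare each harvest with its DMSO control, because a ratio of two faint bands is unreliable.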